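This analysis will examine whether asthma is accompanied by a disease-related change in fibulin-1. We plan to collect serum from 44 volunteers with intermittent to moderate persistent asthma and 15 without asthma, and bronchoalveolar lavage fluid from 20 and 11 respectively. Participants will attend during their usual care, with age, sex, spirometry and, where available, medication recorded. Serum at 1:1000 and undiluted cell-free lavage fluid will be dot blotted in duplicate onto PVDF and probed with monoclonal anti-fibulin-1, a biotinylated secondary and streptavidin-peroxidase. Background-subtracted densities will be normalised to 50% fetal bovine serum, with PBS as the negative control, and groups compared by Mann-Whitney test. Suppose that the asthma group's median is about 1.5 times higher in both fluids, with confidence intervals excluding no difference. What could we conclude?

Let's start with what a dot blot assumes. It works best on dilute, clean protein that binds without saturating the membrane. Serum at 1:1000 contains roughly 70 micrograms of protein per millilitre, and lavage is usually of that order, so small spots should be fine. Without size separation we also rely on antibody specificity. PBS cannot reveal secondary binding to human immunoglobulin, so we should include spots without primary, although a 50% group difference from that source is unlikely.

Next, lavage lacks serum's fixed composition. Variable dilution or plasma leakage could plausibly shift it 1.5-fold, so we would want urea and albumin before claiming local production. Neither explains the serum rise.

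Could inhaled corticosteroids be responsible? They would have to raise an abundant circulating protein by half despite low systemic exposure. They also tend to reduce airway inflammation and leakage, making some masking more plausible than a false rise. We can compare users with non-users where records allow.

So we can reasonably conclude that immunoreactive fibulin-1 is about 1.5 times higher in serum and recovered lavage in asthma under usual care, probably reflecting the disease. We have not established its source or a causal role.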